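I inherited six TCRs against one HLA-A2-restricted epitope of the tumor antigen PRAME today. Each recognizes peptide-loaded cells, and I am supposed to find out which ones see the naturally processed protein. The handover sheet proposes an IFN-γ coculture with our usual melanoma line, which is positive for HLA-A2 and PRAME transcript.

A blank result would leave me stuck, since that line might display too little epitope for otherwise useful receptors. This can happen with HBV envelope; whether it applies here needs checking. I'll therefore vary antigen level and background immediately, using the melanoma line with and without extra full-length PRAME, plus an unrelated HLA-A2-positive transfectant and antigen-negative counterparts of both backgrounds. I'll read killing alongside IFN-γ. A failure counts only where another TCR against this epitope responds specifically. If all six fail everywhere, I'll try more antigen and another background before blaming them.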